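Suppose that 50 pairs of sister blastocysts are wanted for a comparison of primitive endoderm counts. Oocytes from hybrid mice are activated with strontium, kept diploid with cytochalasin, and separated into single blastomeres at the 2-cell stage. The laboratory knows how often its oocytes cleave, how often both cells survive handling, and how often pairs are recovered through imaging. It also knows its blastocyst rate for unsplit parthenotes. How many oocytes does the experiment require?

The usual calculation borrows a blastocyst rate from unsplit parthenotes or fertilized twins, but KSOM(aa) can support both while largely failing split parthenotes. A usable pair must pass diploid cleavage (a), splitting (s), development of both sisters (q) and imaging (r). These successive fractions multiply, so the requirement is 50/(a × s × q × r). As q collapses, that number soars. Therefore measure q on split parthenotes themselves, comparing SAGE 1-Step, a single-step human IVF medium, with another on about 25 pairs each, and insert its lower confidence bound. The failure is known from one laboratory only, which also argues for measuring locally.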